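I would have called the depletion a failure. When a toxin is used repeatedly to remove dendritic cells from inflamed mouse lungs, their total can stay level. Yet the conventional cells do fall, while inflammatory ones, counted alongside them, make up the numbers.

The regulator DLC1 would have fooled me too. In cells lining blood vessels, it blocks activation of the signalling protein Rho at the bottom membrane, but whole-cell assays drown this in activity elsewhere. Both totals merge parts that behave differently.

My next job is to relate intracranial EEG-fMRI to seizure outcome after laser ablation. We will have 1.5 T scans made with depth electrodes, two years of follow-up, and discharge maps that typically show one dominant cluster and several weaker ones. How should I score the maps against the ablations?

"Dominant peak spared" would be my total, and its subsets would be maps with a weaker cluster destroyed and maps with none touched. If only the second predicts failure, merging them will blunt that warning and misjudge the first.

When resections are scored against 3 T maps, this can happen, perhaps because signal loss around electrodes demotes the important cluster. Labs disagree, though, and with our scanner and procedure it is only a suspicion.

I'll keep confident maps and compare "peak ablated" with "no significant cluster ablated". Anything between gets its own row, marked indeterminate. Then I'll pool as a sensitivity analysis, to see whether our predictions of failure become less accurate.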